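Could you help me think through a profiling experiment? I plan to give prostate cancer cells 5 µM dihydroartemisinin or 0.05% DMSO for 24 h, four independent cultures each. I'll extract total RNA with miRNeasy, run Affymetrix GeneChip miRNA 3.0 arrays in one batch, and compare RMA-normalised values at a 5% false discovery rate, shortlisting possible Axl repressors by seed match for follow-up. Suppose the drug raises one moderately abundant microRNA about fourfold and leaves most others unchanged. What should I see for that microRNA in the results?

I'll start with what the array measures. miRNeasy retains small RNAs, and a moderately abundant microRNA should sit comfortably above background and below saturation. A fourfold rise is two log2 units, so my question is whether anything between the cells and the results table could erase that much.

My first thought is normalisation. RMA forces the arrays to share an intensity distribution, which can hide a global shift in microRNA content or flatten changes among the very brightest probes. Here most microRNAs stay put, and this one moves through a populated part of the distribution. It should simply climb in rank and keep most of its increase.

Next I wonder about compression. Background and cross-hybridisation from related microRNAs add signal to both groups, shrinking the ratio. If that unchanging signal equalled the microRNA's own baseline signal, fourfold would read as 2.5-fold. It would have to be several times larger to bury the change, which is unlikely at moderate abundance unless there is a much more abundant, nearly identical family member.

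Then I consider the multiple-testing penalty. With a rough between-culture standard deviation of 0.2 to 0.3 log2 units, four cultures per group give a standard error of about 0.15 to 0.2. Even a compressed difference would be around seven to ten standard errors. That should survive correction, particularly with a moderated test restricted to detected human microRNAs.

So I expect this microRNA to appear clearly upregulated, at or near the top of your list, and to pass the 5% false discovery rate. My rough estimate is a log2 change of 1.5 to 2, or about threefold to fourfold, with most other microRNAs near zero. RT-qPCR may show a slightly larger change. It will make your shortlist if it has an Axl seed match, and the follow-up can then establish whether it represses Axl.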